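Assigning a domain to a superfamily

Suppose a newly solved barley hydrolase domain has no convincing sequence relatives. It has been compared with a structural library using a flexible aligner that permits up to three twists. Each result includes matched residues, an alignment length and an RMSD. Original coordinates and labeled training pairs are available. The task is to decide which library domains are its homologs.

Finding matches and judging them require different treatment. Flexibility helps locate equivalent residues in distorted relatives. However, it also lets unrelated domains fit closely, piece by piece, even with only a few twists. The RMSD after twisting consequently separates the classes less well than a rigid RMSD of the same matches.

1. Export the N matches, preferably before any final extension using a rigid distance cutoff.
2. Retrieve their original Cα coordinates and center each set, obtaining aᵢ and bᵢ.
3. Take the singular value decomposition Σbᵢaᵢᵀ = USVᵀ and set R = V diag(1, 1, det(VUᵀ)) Uᵀ.
4. Evaluate RMSD = √(Σ‖aᵢ − Rbᵢ‖²/N), excluding no pairs. Expect it generally to exceed the twisted value.
5. Call homology when RMSD − mN falls below a threshold. Train both m and the threshold for the best specificity at the desired sensitivity.

Validate on superfamilies excluded from training, assessing difficult decoys apart from easy random pairs. Hinged homologs may score poorly, and separation from unrelated proteins of the same fold is not established.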